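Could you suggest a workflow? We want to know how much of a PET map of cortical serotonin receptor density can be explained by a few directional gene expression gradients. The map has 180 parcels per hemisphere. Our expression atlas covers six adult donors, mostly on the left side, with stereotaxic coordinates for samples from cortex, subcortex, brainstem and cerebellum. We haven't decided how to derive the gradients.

Your target covers less territory than your data, so you have a choice about where the axes are estimated. Broad trends can be hard to identify from a small segment in which little changes. Samples far outside that segment may help to establish them, provided the method looks specifically for variation that tracks location.

Cortex is such a segment, being comparatively uniform in expression, and its gradients are probably portions of brain-wide axes. Trimming the atlas to match the PET map could therefore understate what expression explains. Wider fitting helps for cortical myelination and aerobic glycolysis, though that rests on a single atlas, and your receptor needs its own check.

Run partial least squares (PLS) of expression against coordinates on the whole brain, and select cortex only afterwards. Correct donor effects with all structures together, and use standardized (|x|, y, z) to pool the hemispheres. Choose the component count by repeated tenfold cross-validation on 70% of samples and test on the rest, expecting about three. Refit on everything, interpolate the cortical scores onto the surface, and average them in your PET parcels.

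Regress receptor density on the gradients jointly, using spin tests and a coordinates-only baseline. Finally, repeat with cortex-only PLS and bootstrap the R² difference to see whether the wider fit helps this map.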